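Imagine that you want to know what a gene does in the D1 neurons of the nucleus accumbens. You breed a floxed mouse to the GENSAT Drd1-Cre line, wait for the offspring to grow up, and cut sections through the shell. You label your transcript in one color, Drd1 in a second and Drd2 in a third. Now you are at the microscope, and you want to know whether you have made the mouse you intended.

Most of you would use the neighboring D2 cells as your control. After all, only about one adult neuron in twenty expresses both receptors. But a deletion lasts for life, so adult overlap places no ceiling on it. With this driver, most shell D2 cells can lose the transcript too. That warning rests on little evidence, and the cause could be developmental Cre or indirect downregulation, so test your own cross.

You need two other animals in the staining run. A Cre-negative mouse shows you full expression. A germline null shows you what complete loss looks like, and that can mean a fifth of cells still scoring positive. Your probe may, for instance, overlap exons that survive in a truncated message.

Choose thresholds from those animals and score blind. Then, within each cell type, subtract the null's positive fraction from both the conditional and the Cre-negative fractions, and divide the first difference by the second. You hope for zero in D1 and one in D2. If both are low, you cannot credit a phenotype to D1 cells alone.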